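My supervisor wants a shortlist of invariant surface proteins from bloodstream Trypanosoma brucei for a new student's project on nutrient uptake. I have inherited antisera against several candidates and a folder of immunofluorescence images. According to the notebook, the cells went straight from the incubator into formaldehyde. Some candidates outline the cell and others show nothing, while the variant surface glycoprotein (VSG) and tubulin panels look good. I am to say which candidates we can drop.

Dropping the blank ones assumes that antibodies could have reached them, and I can't assume that. These cells were warm when fixed, which apparently lets formaldehyde stitch VSG together over its shorter neighbours. I might discard exactly the small surface proteins we want. The good panels are no comfort, since VSG and permeabilized tubulin stain either way. Nor can I salvage leftover cells with Triton, which leaves cross-linked protein behind. I need fresh cells, chilled before any fixative touches them.

Here is my order of work.

1. I'll set the centrifuge to 4°C and ice both the 6% paraformaldehyde and the buffer, which is PBS at pH 7.5 with 10 mM glucose and 40 mM sucrose. Without glucose, the cells might shed their coat.
2. I'll dilute the culture at once with five volumes of that buffer, pellet it, and do another cold wash to clear the serum.
3. I'll gently resuspend in ice-cold buffer, add the same volume of fixative to reach 3%, and keep everything at 0°C for 10 minutes.
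4. After two cold washes, I'll settle the cells on poly-lysine.
5. Back at room temperature, I'll block for an hour with 5% BSA and 0.1 M methylamine, then apply the antibodies.

Each candidate also gets a 37°C fixation, and both preparations get stained with and without 0.1% Triton and imaged identically. Those that stain throughout, like VSG, stay on the list. So do those that need cold but no detergent, like ISG-70, my control for access beneath the coat. Those that need detergent, like tubulin, probably have internal epitopes and move down. Anything still blank is unresolved.

The temperature effect is known only qualitatively and for very few proteins, so my ranking will be provisional. I'll check specificity against null mutants where available, use fluorescent fusions to look for movement during chilling, and confirm the finalists by non-penetrating labelling.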